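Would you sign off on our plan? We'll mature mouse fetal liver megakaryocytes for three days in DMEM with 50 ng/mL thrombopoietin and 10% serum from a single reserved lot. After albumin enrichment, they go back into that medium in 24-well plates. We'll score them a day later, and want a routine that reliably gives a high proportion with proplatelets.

Variation between serum lots would be the standard query, but you've reserved one.

My hesitation is that two stages with different needs get identical treatment. A medium that drives cells around their cycle can suppress an event restricted to one point in it. Here, maturation takes repeated endomitosis, while proplatelet extension is largely a G1 event. Putting serum back risks building a needlessly low yield into every run.

I'd change that step. Grow the cells in serum, wash them gently without it after the gradient, and transfer them immediately to warm, serum-free DMEM. Starvation can increase the proportion forming proplatelets within a day, with G1 arrest the likely explanation.

The record across laboratories is mixed, so keep your present version alongside for at least three independent preparations, at the same thrombopoietin concentration. Adopt the change if absolute counts of proplatelet-bearing cells rise and viability holds.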